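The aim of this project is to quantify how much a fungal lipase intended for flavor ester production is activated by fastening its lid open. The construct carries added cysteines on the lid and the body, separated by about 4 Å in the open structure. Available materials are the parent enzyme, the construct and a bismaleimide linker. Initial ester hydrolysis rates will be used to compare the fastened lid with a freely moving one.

Construct without linker will be presumed fastened, since such closely spaced cysteines can oxidize spontaneously and may stay bonded in 10 mM DTT. If a fraction f is fastened, apparent activation cannot exceed 1/f, given additive rates and equally effective locks.

To find a valid baseline, we will expose parent, untreated construct and crosslinked construct to fresh DTT at 0, 10, 25, 50, 100 and 150 mM. The crosslinked material, made immediately after reduction and reductant removal, provides a lock that DTT will not open. Activation will be calculated at the lowest dose and exposure time giving a low plateau in untreated relative to crosslinked activity. That dose will remain present during hydrolysis, and acid-quenched samples, alkylated in denaturant, will be checked by mass spectrometry.

Lipases often contain native disulfides, so losses across all three samples will be treated as general damage. In that event, a single-cysteine construct will represent the mobile lid.

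The possibility of needing over 50 mM DTT is extrapolated from a single helicase, and the titration may show that less suffices.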